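Just 50 mM salt can be too much for two proteins held together by opposite charges. Salt weakens their attraction while a gel filtration column dilutes and separates them, so real partners emerge looking unrelated.

A kinase enzyme caught on beads with its target probably loses a small bound molecule, ADP, during isolation. Without that brake, release no longer needs the usual regulators, which appear dispensable. In each case, handling apparently undoes a weak association before anyone measures it.

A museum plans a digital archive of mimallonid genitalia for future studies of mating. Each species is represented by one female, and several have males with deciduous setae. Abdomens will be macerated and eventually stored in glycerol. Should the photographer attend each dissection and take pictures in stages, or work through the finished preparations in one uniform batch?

Here too, something loosely held must survive handling to be recorded.

| Case | Weakly held | Disturbance | False impression |
|---|---|---|---|
| Column | Partner protein | Salt and dilution | No binding |
| Beads | Probably ADP | Isolation | Little regulation |
| Moth | Setae in female pouches | Extension | Little transfer |

Extension alone can drive out most of these apparently male-derived setae. Nobody knows how often, but a sole female allows no second attempt.

Choose staged photography. Take publishable dorsal and ventral views while the terminalia are retracted, before brushing or flushing. Extend slowly, keep the left and right contents in separate microvials, and compare them with the male's setae. Repeat the views before cleaning, and archive both states.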